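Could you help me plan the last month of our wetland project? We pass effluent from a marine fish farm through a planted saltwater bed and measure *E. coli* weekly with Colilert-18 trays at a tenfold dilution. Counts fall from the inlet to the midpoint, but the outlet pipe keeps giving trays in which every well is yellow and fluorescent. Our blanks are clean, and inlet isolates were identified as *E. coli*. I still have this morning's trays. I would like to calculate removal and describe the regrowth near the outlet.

Your saturated trays keep coming from one pipe, but your identified isolates came from somewhere else. Some marine bacteria can mimic the Colilert signal, and a population settled in that pipe would look like regrowth every week, even with true positives at the inlet. Clean blanks and further dilutions cannot tell you what grew. Regrowth is still possible, so check as follows.

1. Keep this morning's trays. From each one, and from every future tray, pick large and small positive wells at random. Sample them under BSL-2 containment and run an *E. coli*-specific PCR. This matters more than anything else in the plan.

2. Decide beforehand how many to pick. When all n confirm, the one-sided 95% lower limit on the true-positive fraction is 0.05^(1/n). Five wells support 55%, and ten support 74%.

3. Where every tested well confirms, report the most probable number and how many you tested. Where any fails, test the other positives and read the table again using confirmed large and small wells, or list the tray as unquantifiable. Do not apply a percentage correction, since the table is nonlinear and a saturated tray has no upper estimate.

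4. Streak the PCR-negative wells on agar suitable for *E. coli* and on marine agar. Retest the colonies, and identify any recurring interferent by 16S rRNA gene sequencing.

5. Collect about a liter per station from now on, and concentrate the surplus for selective plating and qPCR. Full trays alongside plates without *E. coli* and only occasional qPCR detections point to interference. A qPCR signal without growth can also come from dead or nonculturable cells.

6. Mark the weeks whose trays are gone as presumptive, and use your last month to resample.

Calculate removal from confirmed values alone. Finding false wells at the outlet would not in itself show that the wetland works or that *E. coli* is absent there.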